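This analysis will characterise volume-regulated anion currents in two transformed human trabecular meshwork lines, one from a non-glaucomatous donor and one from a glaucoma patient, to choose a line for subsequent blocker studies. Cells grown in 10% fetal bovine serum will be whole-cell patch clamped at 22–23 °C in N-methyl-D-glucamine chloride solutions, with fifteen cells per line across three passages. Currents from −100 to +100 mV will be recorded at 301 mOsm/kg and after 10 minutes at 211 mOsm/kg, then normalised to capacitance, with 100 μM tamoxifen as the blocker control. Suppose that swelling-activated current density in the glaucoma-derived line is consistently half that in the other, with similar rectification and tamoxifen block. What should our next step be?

Your signal starts as chloride crossing swollen membrane. N-methyl-D-glucamine leaves little room for cation current, subtracting the isotonic recording removes steady leak, and matching rectification and tamoxifen block suggest that both lines use the same conductance. At the pipette, some voltage is lost across the series resistance, but with comparable access this underestimates the larger current more, so it would shrink the gap. Dividing by capacitance then accounts for membrane area. Sampling at ten minutes could leave out slowly developing current, but a line that needs much longer to respond would be less convenient for blocker work anyway.

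The difference could also reflect transformation or donor background, since each condition has only one line. That could easily produce a twofold gap and would prevent you from attributing it to glaucoma. It does not affect your choice, however, because you need a reproducible current to block, whatever determines its size.

Go ahead with the non-glaucomatous line, which offers twice the signal with similar current properties. Build concentration–response curves once the swelling current has plateaued, with series resistance compensation, time-matched vehicle recordings and tamoxifen as the reference. Describe the twofold difference as a property of these two lines.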